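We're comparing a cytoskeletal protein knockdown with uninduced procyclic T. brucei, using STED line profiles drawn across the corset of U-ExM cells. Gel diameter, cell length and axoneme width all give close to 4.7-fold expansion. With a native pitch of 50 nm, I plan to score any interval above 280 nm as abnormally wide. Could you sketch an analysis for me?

That cutoff would label much of a healthy corset abnormal. Its expanded pitch is around 300 nm, apparently sixfold, even when the gel, cell length and round axonemes say 4.7. One structure cannot calibrate another.

The value may shift with protocol, so establish your own baseline. Fourier-transform about ten flat control patches, searching 190–470 nm across the microtubules, and confirm that the dominant band reconstructs the stripes. Repeat for the knockdown. Only then set detection limits, and judge widening against the measured control distribution.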